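The S94A mutation in the gene regulator YAP is meant to reveal which responses need its partner TEAD. Yet it also weakens association with another partner, SRF, so some responses in mammary cells vanish although TEAD is dispensable for them. A mutation named for one defect may carry others.

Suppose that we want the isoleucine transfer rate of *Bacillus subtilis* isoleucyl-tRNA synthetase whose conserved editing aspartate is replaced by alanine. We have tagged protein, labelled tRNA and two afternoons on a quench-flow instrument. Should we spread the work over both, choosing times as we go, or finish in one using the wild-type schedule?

Borrowing the schedule assumes that only the targeted function changes. Editing corresponds to TEAD binding, and synthesis to the overlooked SRF association. If synthesis suffers, sampling will end too soon to define the plateau. Unlike YAP's shared surface, these sites are far apart, and no mechanism linking the defects is known.

Nevertheless, the substitution slows synthesis severalfold in some orthologues, and unchanged transfer in *E. coli* is no guarantee for *Bacillus*. Take both afternoons, allowing for anything up to fivefold slowing. First measure product at three and forty wild-type half-lives. Their background-corrected ratio, f, gives k = −ln(1 − f)/t, where t is the earlier time. Then sample at 0.25, 0.5, 1, 2 and 4 mutant half-lives.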